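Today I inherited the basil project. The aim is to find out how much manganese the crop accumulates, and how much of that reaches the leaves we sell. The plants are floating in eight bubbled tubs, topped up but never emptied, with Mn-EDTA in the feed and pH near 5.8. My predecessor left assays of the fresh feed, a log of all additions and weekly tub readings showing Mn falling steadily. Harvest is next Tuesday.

It's tempting to turn those falling readings into accumulation, but they only tell me the most the basil could have gained. All of that Mn might be in the plants, or less than half might be. Neither EDTA nor our pH rules out a big gap, and tidy budgets for other nutrients wouldn't either. I don't know how basil behaves in these tubs, so borrowing a correction factor would be guessing.

That makes saving whole plants on Tuesday my priority. For each tub, I'll split them into young leaves, older leaves, stems and roots, then dry, weigh and assay each part. Accumulation is Σ(dry mass × Mn concentration), and the leaf terms answer the sales question. Sampling only the tips would probably read low. I also mustn't write off a shortfall as root storage, because roots can hold very little.

Then I'll add plant Mn to final dissolved Mn and divide by everything supplied, repeating this for potassium and magnesium. If those land within 90 to 110% and Mn falls below, I'll record the remainder as unaccounted for, cause unknown.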